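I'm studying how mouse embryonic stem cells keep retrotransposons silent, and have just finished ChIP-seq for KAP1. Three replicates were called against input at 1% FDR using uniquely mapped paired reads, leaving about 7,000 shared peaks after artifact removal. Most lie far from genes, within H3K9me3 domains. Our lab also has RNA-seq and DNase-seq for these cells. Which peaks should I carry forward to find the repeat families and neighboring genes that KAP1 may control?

A hasty analysis that kept only DNase-sensitive peaks would miss many of the silenced elements you care about and make KAP1 appear to favor active chromatin. That restriction belongs with transcription factors and co-activators that occupy accessible DNA. For them, significant peaks in closed regions are often numerous, mainly distal, and seldom confirmed, so leaving them in inflates the enhancer count.

Your peaks sit in H3K9me3 domains, and KAP1 helps build that heterochromatin by recruiting SETDB1. Low accessibility is therefore an expected property of its real sites and gives you no reason to distrust them.

Carry forward the entire reproducible set. Intersect it with a repeat annotation, and judge each family's enrichment against size-matched regions drawn from input read positions, which helps account for mappability. Bear in mind that unique mapping undercounts the youngest repeats. Then list neighboring genes and examine their expression. Confirm a selection of sites by ordinary ChIP-qPCR, with primers anchored in unique flanking sequence, and use the DNase data simply to describe the sites.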